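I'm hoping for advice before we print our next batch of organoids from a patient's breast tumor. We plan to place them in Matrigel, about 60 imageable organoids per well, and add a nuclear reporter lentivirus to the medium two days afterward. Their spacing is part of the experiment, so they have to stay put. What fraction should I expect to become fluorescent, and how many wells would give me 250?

Replace half your Matrigel with packed 0.5 wt% alginate microgels before printing. That takes the expected yield from nearly zero to around 80–90% of organoids. Lentivirus barely gets through set Matrigel, yet it reaches cells in this blend. Don't rule the blend out because it still contains Matrigel or because tables list tiny pores for alginate, as neither predicts its behavior.

Combine the two 1:1 at 4 °C, print in one plane near the surface, and give the gel 5–10 minutes at 37 °C. Keep that ratio and concentration, since more alginate alters the matrix mechanics. Add your vector to the medium two days later.

For planning, 250 ÷ (60 × 0.8) rounds up to six wells. Your reporter may behave differently, as the evidence extends to only one. Establish dose, exposure and your actual fraction in a few trial wells, alongside pure Matrigel, suspension-transduced and vector-free controls. After several days, count both fluorescent organoids and fluorescent nuclei within them. If you need every nucleus marked, transduce in suspension and select before you print.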